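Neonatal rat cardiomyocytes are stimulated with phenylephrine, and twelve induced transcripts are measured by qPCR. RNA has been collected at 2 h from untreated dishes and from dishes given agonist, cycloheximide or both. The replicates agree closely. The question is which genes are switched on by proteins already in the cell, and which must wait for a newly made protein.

An RNA level reflects everything made so far, minus everything degraded. Write the linear levels as U (untreated), S (agonist), C (cycloheximide) and B (both). Normal induction is S − U, and B − U remains without translation, so the fraction lost is I = 1 − (B − U)/(S − U). If the drug contributes additively, substitute B − C for B − U, and flag any call that changes.

However, cycloheximide also activates stress kinases and prevents repressor synthesis. B may therefore climb slowly but persistently while S levels off. When the curves meet, I is zero despite an earlier deficit. Subtracting C cannot repair this, because losing a repressor may matter only once the gene is stimulated. This mechanism is inferred, so plot all four curves to look for catch-up.

It follows that I must be measured before the curves converge. Locate each onset with samples at 0.5, 1, 2 and 4 h, then run all four conditions at onset and later. Using only times with significant induction, apply these conventional cutoffs:

- I consistently below 0.2 indicates immediate early.
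- Early I of 0.2–0.8 indicates probable second phase, whatever happens at 2 h.
- I above 0.8, with C unchanged, indicates clear second phase.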